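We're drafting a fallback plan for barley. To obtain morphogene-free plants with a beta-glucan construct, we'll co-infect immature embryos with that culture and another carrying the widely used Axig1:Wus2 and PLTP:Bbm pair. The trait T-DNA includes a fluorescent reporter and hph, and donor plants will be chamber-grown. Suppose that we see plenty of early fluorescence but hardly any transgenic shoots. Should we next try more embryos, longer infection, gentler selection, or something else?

All three of those leave one demand untouched: the cells you hope to regenerate must be prompted by a product of other cells. Where a response depends on that kind of handover, a low-output source can fail however many potential responders surround it, because none receives enough.

Bright embryos would tell you that the responders are there, with the beta-glucan T-DNA inside them. The doubtful part would be the WUS coming from their neighbours. Axig1 is a weak promoter, suited to vectors in which the expressing cell itself regenerates. Used from a separate culture in sorghum, it can give no trait-bearing plants, and underexpression is probably why. Barley may behave likewise, in which case more embryos or longer infection would mostly repeat the failure, and gentler selection would add escapes. You might then abandon a workable cultivar.

Make the Wus2 promoter your first change, and order the replacement now. To act on neighbouring cells, Wus2 should be strongly expressed, and the vector to try has maize PLTP on both Wus2 and Bbm. Since this is an extrapolation to barley, divide one embryo batch between the two morphogene vectors, holding selection constant and using nine parts trait culture to one part morphogene. Include the trait culture alone. If the explanation is right and PLTP is active enough in barley, that arm should yield more independent, trait-positive plants lacking morphogenes by PCR. Scale up only after seeing them.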